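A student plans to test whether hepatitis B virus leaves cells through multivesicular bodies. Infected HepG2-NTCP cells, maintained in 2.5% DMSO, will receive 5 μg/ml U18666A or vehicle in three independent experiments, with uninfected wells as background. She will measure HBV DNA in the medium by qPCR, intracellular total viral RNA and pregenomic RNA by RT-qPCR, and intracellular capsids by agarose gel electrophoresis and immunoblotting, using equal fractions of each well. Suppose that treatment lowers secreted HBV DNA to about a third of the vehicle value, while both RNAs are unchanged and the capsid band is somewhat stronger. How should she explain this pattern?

The first thing I would ask is whether treated wells simply contain fewer or sicker cells, since sampling equal fractions does not correct for that. To explain the result, toxicity would have to remove roughly two thirds of productive capacity. That should also lower viral RNA and capsids per well, yet the RNAs hold steady and capsids rise. Provided the RNA result holds per well, and not only after normalisation to a housekeeping gene, general toxicity is a poor explanation. The 2.5% DMSO is common to both groups.

The other concern is that DNA in the medium includes naked capsids and possibly leftover inoculum, as well as new virions, and uninfected wells account for neither. Residual inoculum should be similar in both groups, so it would make the reduction look smaller. Naked capsids could respond differently from virions, which makes the threefold figure a measure of total DNA release. An anti-HBs immunoprecipitation before qPCR would give the value for enveloped particles.

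She should read the pattern as a late block: viral RNA is made and capsids assemble, but release is impaired and capsids accumulate inside. A modest increase is reasonable, because the intracellular pool can be large relative to what is exported. Since U18666A inhibits NPC1, trapping cholesterol in late endosomes and disturbing their function, this supports export through multivesicular bodies. It does not prove that route, as altered cholesterol could also affect envelopment, and capsid protein does not report genome maturation. Measuring capsid-associated DNA and interfering with ESCRT function would sharpen the assignment.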